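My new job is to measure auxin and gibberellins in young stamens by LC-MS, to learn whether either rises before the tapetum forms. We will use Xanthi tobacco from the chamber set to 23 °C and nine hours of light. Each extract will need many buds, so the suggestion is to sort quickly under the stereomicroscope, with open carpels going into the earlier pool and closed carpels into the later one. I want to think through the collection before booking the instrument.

The weak point is the earlier pool. In these plants the inner tapetum is already forming while the carpel tips are unfused, sometimes about two days before they join. Some of my supposed stage −6 stamens would be −5, and a rise that follows tapetum formation could seem to precede it.

First I'll section about ten buds from several plants, with pistils of roughly 0.5–1.5 mm and several nearly closed tips. Most importantly, I'll score fusion, inner tapetum and outer tapetum independently. With close but unfused tips, I expect distinct sporogenous cells and an inner layer, but no outer one. I'll take a surface cast of each specimen before sectioning it, because tips may look joined before they really are. There is very little evidence on that point, but the paired views will let me see for myself.

Next I need to order the buds, and pistil length is the easy start. If I want ages, I'll use the plastochron index, measuring corollas daily on separate plants to get the interval between successive flowers at each cyme position. That has to be done in our chamber, since getting from early carpel primordia to meiosis can take two to three times as long in 9-hour days as in continuous light. The scale is working if the sectioned stages fall in sequence along it.

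Neither scale has been shown to locate inner tapetum onset, though. Pistils hover around 0.6 mm then, and neighbouring ages overlap. I still have to look inside anthers.

Sorting by carpels would be acceptable only if my sections showed tapetum exclusively with fusion, which I don't expect here. I'll plan to fix one anther per bud, freeze the other stamens immediately in an individually numbered tube, and pool only after reading the slides.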